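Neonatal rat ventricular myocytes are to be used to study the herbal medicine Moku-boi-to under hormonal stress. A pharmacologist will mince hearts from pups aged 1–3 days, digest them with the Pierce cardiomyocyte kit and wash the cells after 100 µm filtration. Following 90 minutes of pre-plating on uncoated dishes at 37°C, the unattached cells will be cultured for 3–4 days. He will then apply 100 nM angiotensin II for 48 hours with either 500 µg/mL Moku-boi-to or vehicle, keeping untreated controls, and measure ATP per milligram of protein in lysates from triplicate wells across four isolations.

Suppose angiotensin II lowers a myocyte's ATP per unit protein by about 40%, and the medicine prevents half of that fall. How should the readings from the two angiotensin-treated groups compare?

Lysate ATP and protein come from every cell in the well, including fibroblasts and endothelial cells that escape pre-plating. These would have to supply a large share of the protein to obscure the myocyte response. That is unlikely here, because pre-plating removes many of the rapidly adhering cells, the culture period is fairly short, and myocytes are rich in protein and mitochondria. Both treated groups also come from the same isolations and start with the same mixture.

With untreated myocytes set at 100%, angiotensin II plus vehicle should give about 60%, and preventing half of that fall gives about 80%. As a rough illustration, if unresponsive non-myocytes supplied a fifth of the protein and had similar baseline ATP, those readings would become 68% and 84%. The gap would narrow slightly, but the medicine would still prevent half the measured fall.

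The Moku-boi-to wells should therefore contain up to about a third more ATP per milligram of protein than the angiotensin–vehicle wells, while remaining below untreated controls.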